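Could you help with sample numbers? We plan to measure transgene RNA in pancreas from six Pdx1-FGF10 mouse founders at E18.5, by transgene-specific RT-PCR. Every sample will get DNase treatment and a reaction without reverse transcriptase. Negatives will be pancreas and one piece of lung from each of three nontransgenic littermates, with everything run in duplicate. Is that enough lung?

Genomic DNA is the usual worry, but your DNase step and enzyme-free reactions cover it.

I did pause at an organ being called negative alongside a "specific" promoter, since supposedly exclusive labels often turn up in unexamined populations. Interferon-gamma, used to count T cells recognising a peptide, also comes from bystander cells after a day's stimulation. With your construct, faint early Pdx1 activity in lung can persist, probably because FGF10 preserves the expressing progenitors. About half of founders get malformed lungs, sometimes in one lobe, so assessing a founder's lung means sampling every lobe.

That requires the lung to carry the construct, however, and yours comes from nontransgenic littermates. No lobe of theirs can make transgene RNA, which makes them proper negatives. One piece per animal is enough, so run the duplicates as planned.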